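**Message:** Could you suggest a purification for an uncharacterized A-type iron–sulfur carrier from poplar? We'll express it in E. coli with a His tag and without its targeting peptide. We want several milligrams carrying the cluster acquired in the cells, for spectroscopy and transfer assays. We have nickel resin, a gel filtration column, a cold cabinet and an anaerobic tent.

**Reply:** Many would worry about a targeting peptide making the protein insoluble, but your construct omits it. The harder issue is that you must preserve both a cofactor and the protein around it. Conditions chosen for one may fail the other, so what sounds gentlest needs testing.

For you, the tent protects against oxygen but doesn't guarantee solubility. His-tagged mouse ISCA1 can precipitate anaerobically, for unknown reasons, yet retain a transferable [2Fe–2S] cluster in air, while its paralog ISCA2 purifies well anaerobically. Findings vary among labs and may not extend to poplar. Air has its own risk, since it can convert or relocate a cluster while the protein stays loaded. Guessing could leave you with either no sample or a misleading one.

Split a pellet and purify the halves in air and in the tent with identical buffers. Begin by comparing UV-visible spectra. If they differ, suspect oxygen and stay anaerobic. If they coincide, measure soluble protein, iron and sulfide, and scale up the route that recovers more cluster. If only air delivers, check the cluster type against whole-cell Mössbauer spectra of induced and uninduced ⁵⁷Fe-labeled cultures. Do the transfers in the tent regardless.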